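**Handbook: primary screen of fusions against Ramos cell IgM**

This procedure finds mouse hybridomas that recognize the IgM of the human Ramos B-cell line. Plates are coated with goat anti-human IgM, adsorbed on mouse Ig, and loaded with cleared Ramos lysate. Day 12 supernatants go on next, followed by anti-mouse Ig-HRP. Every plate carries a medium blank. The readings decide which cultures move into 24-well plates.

1. **Run a second plate with protein G-HRP, coated with F(ab')2 anti-human IgM.** Even adsorbed capture serum can bind mouse IgM, so anti-mouse Ig may light up every IgM secretor. Protein G ignores mouse and human IgM. It binds intact goat IgG, which is why the coat must be F(ab')2.
2. **Keep the original plate too.** Protein G can miss weak IgG hits.
3. **Include irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate.** An IgM signal that requires the coat but no lysate reveals cross-capture, which medium cannot show. Evidence for this artifact is limited and antisera vary, so check each lot.
4. **Check the protein G plate.** Irrelevant IgM should read at background while a known mouse IgG against human IgM stays positive.
5. **Isotype hits and repeat them without lysate.** Expand lysate-dependent double positives first. Isotyping separates the remaining hits into weak IgG and IgM, and the latter need testing on directly coated antigen.
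6. **Confirm on purified IgM and on IgM-positive and IgM-negative cells.** Other lysate proteins can be captured alongside the target.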